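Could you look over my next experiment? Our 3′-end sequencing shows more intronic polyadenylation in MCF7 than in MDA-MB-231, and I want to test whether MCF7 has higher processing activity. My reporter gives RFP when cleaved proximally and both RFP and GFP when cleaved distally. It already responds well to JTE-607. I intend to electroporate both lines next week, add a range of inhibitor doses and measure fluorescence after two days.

Change the delivery before you start: integrate the reporter with piggyBac. Freshly electroporated plasmid can understate how much two lines differ, both at baseline and under inhibitor. A good JTE-607 response does not rule this out, and a lower plasmid dose is not a proven fix.

Move the reporter into a doxycycline-inducible piggyBac vector with rtTA and a resistance marker, and prepare a matching control with the proximal site deleted. Deliver each with transposase, generating three separate polyclonal pools per line.

Allow about two weeks of selection. Begin measurements once an unselected culture given no transposase stays dark on induction.

Induce everything together, with vehicle or 0.1 to 10 µM JTE-607, and read at around 48 hours. For each pool, find the median log2(RFP/GFP) of RFP-positive cells and subtract the corresponding control.

If MCF7 is more active, expect it to start higher and fall more steeply with dose. Integration has been examined in very few lines, so judge the outcome by whether its direction agrees with your intronic sequencing data.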